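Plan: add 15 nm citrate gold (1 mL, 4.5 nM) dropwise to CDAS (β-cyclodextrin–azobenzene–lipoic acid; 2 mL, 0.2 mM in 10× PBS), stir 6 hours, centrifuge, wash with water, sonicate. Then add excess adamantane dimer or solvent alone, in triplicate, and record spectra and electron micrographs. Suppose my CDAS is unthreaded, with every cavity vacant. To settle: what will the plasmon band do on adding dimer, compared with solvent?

As written, both samples will probably show an already broadened, red-shifted band, blunting any dimer effect. The 10× PBS leaves roughly 1 M salt, which clumps citrate gold within seconds, probably before the disulfide forms a protective layer. Sonication rarely reverses this. The solvent control would reveal the damage but cannot restore the lost response.

Instead, coat in water or dilute buffer, and check that the washed particles remain red, with a narrow band near 520–525 nm. Dimer should then bridge vacant cavities on neighbouring particles, red-shifting and broadening the band, while solvent leaves it unchanged. Titrate the dimer, since a large excess could cap cavities separately.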